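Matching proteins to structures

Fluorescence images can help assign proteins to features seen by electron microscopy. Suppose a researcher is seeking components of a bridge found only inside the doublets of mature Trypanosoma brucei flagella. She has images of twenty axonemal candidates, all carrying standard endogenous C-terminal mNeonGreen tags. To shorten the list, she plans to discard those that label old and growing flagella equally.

This filter could discard genuine components. C-terminal tagging can abolish a preference for mature flagella without changing axonemal localisation, possibly by removing 3′ UTR control or disrupting binding. How often this happens is unknown.

Before rejecting a candidate, retag it N-terminally with mNeonGreen, preserving its own 3′ UTR. For both fusions, calculate background-corrected signal per unit length, new divided by old, across a range of new flagellum lengths. Set the candidate aside if both give about one. If either favours the old flagellum, keep it and verify its timing by immunostaining untagged cells.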